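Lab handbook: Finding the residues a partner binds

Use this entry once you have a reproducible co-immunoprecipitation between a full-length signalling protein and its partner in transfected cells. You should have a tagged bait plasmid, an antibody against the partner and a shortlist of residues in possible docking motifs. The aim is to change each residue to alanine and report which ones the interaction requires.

A partner band reflects both the bait's binding surface and the regulatory state in which the cell has left the bait. An alanine substitution can raise phosphorylation at an inhibitory site hundreds of residues away, abolishing binding while every contact remains available. Expression and solubility may look normal.

1. Look up known inhibitory sites before ordering primers. Check their positions in your isoform, since published numbering may differ. If your bait contains one, continue as follows.
2. Make wild type, the inhibitory-site alanine mutant, and each candidate on both backgrounds, giving 2n + 2 constructs for n candidates. This step matters most, because it tests each residue when that switch cannot operate. Leave combined mutations and motif replacements until later, and pair those too.
3. Precipitate the whole panel together so that lanes are comparable. Blot for bait, partner and the phosphorylated site, using the inhibitory-site mutant to confirm antibody specificity. Among several plausible sites, pursue first those whose signal climbs as binding drops.
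4. Divide partner and phosphorylation signals by precipitated bait to correct for recovery.
5. Compare singles with wild type and doubles with the inhibitory-site mutant, because lifting inhibition can improve binding by itself.
6. Classify each candidate. Raised phosphorylation with restored binding in the double suggests regulation. Partial restoration allows both regulatory and contact roles. Loss on both backgrounds fits a contact, provided you exclude misfolding. Clearing one residue does not clear its whole motif.
7. Test a second partner for selectivity, and assay signalling separately, because neither signalling nor catalytic activity reliably tracks binding.

Evidence for this indirect effect is limited and its frequency is unknown, so let your own phosphorylation blot and double mutants decide. Omit the second background for fragments lacking the site and for purified, unphosphorylated protein.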